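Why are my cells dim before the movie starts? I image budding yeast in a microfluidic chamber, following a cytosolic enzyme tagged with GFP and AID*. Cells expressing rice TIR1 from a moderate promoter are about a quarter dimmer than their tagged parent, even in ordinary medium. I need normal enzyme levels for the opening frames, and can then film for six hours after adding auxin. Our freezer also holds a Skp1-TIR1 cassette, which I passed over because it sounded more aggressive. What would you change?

Try the cassette you passed over. In S. cerevisiae, Skp1-TIR1 can be the gentler receptor, despite the argument that tethering helps ligase assembly and despite its success in fission yeast. Plain TIR1 works faster but can remove around a third of a target without auxin, which fits your dim cells. The fusion tends to leave the baseline nearly intact. It needs about three hours to remove most of a cytosolic target, and your movie allows that.

Put the fusion behind the same promoter in the same tagged parent. Image all three strains without auxin, subtract background, and calculate leak = 1 − F(receptor)/F(no receptor) for each receptor. Then flow in 1 mM NAA and plot F(t)/F(0). Treat the parent too, since NAA can lower GFP signal somewhat without any receptor. Keep the least leaky strain that empties in time.

Also compare the tagged parent with untagged cells, because the fusion cannot repair damage done by the tag. The ranking comes from limited reporter work and its mechanism is unknown, so let your own curves decide.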